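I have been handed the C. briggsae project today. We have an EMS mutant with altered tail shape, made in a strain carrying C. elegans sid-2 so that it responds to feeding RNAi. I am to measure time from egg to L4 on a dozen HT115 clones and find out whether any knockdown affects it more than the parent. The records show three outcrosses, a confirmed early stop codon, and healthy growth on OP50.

What do those records tell me about growth on HT115? They tell me nothing, and EMS will have left other mutations. In C. elegans, RB2355 harbors a background copper-importer mutation that barely matters on OP50 but roughly doubles development time on HT115 alone. That is a single stock in another species, so I need to check my own worms.

I need an allele with a separate history. I will make a CRISPR null in the sid-2 parent and derive several outcrossed homozygous lines from our mutant, keeping the transgene. All of them, plus the parent, will go on OP50 and on pure empty-vector HT115.

Chunking is out, because as little as 1% OP50 could make a bad line look healthy. I will plate bleached eggs and follow three replicates of over 50 animals to mid-L4, allowing at least five days.

A line passes if it keeps the stop codon and matches the CRISPR null on HT115. If they all lag behind it, I will suspect a linked mutation and do the knockdowns in the new null.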